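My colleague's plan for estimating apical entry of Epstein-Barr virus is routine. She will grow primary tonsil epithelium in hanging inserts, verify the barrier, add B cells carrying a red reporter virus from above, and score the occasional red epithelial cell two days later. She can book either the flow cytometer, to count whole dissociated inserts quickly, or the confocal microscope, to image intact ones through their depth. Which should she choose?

She should choose the confocal. Rare positives in these cultures can lie above a sound barrier, and dissociation makes them look like members of the sheet. With nuclei and ZO-1 stained and CD45-positive donors excluded, she should use XZ and YZ views to count positives within the junctional belt separately from those above it. The latter may have started there, although airway epithelia are known to expel measles-infected cells. I recommend approval once she adds unexposed inserts, earlier harvests and apical washes to judge whether those cells count as entry.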